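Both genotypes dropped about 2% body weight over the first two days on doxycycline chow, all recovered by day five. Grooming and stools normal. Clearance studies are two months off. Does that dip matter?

No, that dip doesn't matter. Two percent is about half a gram in an adult mouse, within normal daily fluctuation, and mice often eat a little less while getting used to new chow. It was the same in both genotypes and resolved by day five, so there is no reason to expect an effect on clearances two months from now.

Finish the induction as planned, keep to routine weekly weights, and take a fresh weight on the study day for dosing.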